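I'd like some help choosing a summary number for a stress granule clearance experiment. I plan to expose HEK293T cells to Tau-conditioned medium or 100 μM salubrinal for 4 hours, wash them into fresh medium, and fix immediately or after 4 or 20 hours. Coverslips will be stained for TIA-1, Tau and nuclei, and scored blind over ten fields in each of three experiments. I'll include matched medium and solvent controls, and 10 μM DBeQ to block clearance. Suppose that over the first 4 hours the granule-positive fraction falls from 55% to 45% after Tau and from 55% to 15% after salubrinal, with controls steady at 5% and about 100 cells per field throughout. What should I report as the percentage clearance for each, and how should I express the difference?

Your score counts attached cells with visible TIA-1 granules, so it could fall without any clearance if salubrinal killed the positive cells and they detached. But going from 55% to 15% that way would require losing nearly half of all cells. You still have about 100 per field, and four hours of division could replace only roughly 10 to 15%. Cell loss therefore cannot explain the drop, and persistence with DBeQ would further support active clearance.

Internalised Tau may also keep inducing granules after washing, and a cell stays positive until its last granule disappears. That affects the mechanism you can claim, but the measure remains valid as net clearance of granule-positive cells.

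Subtract the 5% background, so both treatments start 50 points above control. Tau loses 10 of those 50 and salubrinal loses 40, so report 20% versus 80% net clearance at four hours. Express the difference as 60 percentage points less clearance after Tau, with a confidence interval calculated from the three experiment-level differences. You can add that this is one quarter as much clearance, but avoid calling it a fourfold slower rate. Show the raw fractions alongside, and report the 20-hour result separately.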